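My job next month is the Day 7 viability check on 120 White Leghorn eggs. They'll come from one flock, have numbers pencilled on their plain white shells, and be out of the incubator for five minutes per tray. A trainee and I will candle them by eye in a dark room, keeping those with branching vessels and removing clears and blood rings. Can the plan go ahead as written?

Five minutes is too brief for cooling to matter. I do notice that we'll reject eggs for lacking a fine feature viewed through a covering. If a covering can conceal that feature, good specimens get thrown out. That is probably why demanding vessels makes living embryos seem dead in photographs of spotted ibis eggs, where a crisp air-cell edge is the better guide.

But what would do the concealing here? These shells have no dark pigment or spots, and no photograph stands between us and the egg. A week-old chick embryo's vessels show plainly through a white shell. These are the very conditions for which the poultry rule is taught.

I'll run it unchanged. We'll hold the lamp to the blunt end, keep eggs with a well-defined red network, and remove the clears and those with blood rings.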